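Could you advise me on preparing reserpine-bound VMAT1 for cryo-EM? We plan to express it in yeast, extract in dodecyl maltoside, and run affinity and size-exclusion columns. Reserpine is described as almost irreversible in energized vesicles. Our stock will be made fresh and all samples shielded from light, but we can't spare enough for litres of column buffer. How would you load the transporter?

Most people would worry about reserpine degrading in light, but fresh stock and shielding cover that.

I'd look harder at "almost irreversible", which describes binding in conditions that your preparation destroys. Kinetics in an energized membrane need not hold in lysate or detergent, so an early exposure cannot guarantee a filled site two columns later.

The close relative VMAT2 can come out empty after extraction with reserpine and purification without it. Whether the drug never binds or is lost is unknown, and results differ between labs. For VMAT1 this is only a suspicion, but you could mistake a resting transporter for the inhibited state.

Make purified protein your main dosing point, since purified VMAT2 can bind reserpine with no proton gradient. Start with 100 µM, in molar excess, for two hours on ice. In VMAT2, that binding can survive one drug-free size-exclusion run and concentration, which would spare your stock. If you also add drug during extraction and the peak moves earlier, you may have captured a host complex, so don't infer occupancy or oligomerization. Freeze grids with and without the late dose, compare pockets and conformations, and build reserpine only where there is density for it.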